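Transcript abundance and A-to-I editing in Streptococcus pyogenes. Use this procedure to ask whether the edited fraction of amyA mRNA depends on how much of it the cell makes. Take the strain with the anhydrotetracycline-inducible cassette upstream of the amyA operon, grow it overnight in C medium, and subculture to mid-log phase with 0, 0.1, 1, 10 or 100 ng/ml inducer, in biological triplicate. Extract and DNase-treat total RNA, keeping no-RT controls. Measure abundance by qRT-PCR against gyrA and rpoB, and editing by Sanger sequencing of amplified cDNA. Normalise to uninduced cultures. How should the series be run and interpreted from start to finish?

If this series misled you despite clean no-RT controls and stable reference genes, the likeliest culprit would be the Sanger measurement. Inosine reads as G, and a small G peak sitting on background could look constant whatever the cells did. That matters if editing is only a few percent, but much less above roughly 10%. Sequencing the same amplicon from genomic DNA will show you the floor.

Scarce template in uninduced cultures could also distort the fraction on which your normalisation rests. This would require only tens to hundreds of cDNA molecules entering the PCR, which is unlikely with ordinary RNA inputs and will be apparent from your Cq values.

Finally, a burst of new transcripts could look under-edited simply because they have had less time to meet the enzyme. Your cultures grow with inducer for generations, while bacterial mRNAs generally turn over in minutes, so that transient should be long finished.

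The design is sound as it stands. Split each of three overnight cultures across the five doses with equal solvent, protect them from light, and harvest rapidly at matched mid-log density. After DNase treatment, measure amyA against the geometric mean of gyrA and rpoB, and calculate editing as G/(A+G) from the same cDNA. Normalise each series to its uninduced culture, retain the raw percentages, and plot editing against measured abundance. A flat fraction across a substantial induction means editing is independent of abundance over that range. A decline suggests limiting editing capacity, while a rise indicates positive dependence, although neither establishes the mechanism.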